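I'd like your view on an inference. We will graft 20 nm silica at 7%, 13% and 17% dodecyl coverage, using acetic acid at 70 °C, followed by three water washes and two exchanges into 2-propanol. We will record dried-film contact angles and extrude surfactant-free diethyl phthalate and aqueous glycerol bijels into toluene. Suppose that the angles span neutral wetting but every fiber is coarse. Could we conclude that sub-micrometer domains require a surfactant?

No, because your series varies one property of the surface while every sample inherits another from the same workup. When a shared history limits the outcome, all the samples can fail together, and the failure looks like a limit of the method. A test that hardly responds to the inherited property will only strengthen that impression.

What your samples share is acidity. They will all leave the last wash near pH 3, and this affects their charge even in 2-propanol. Contact angles fall by only about 5–15° between pH 3 and 9, whereas domains become roughly tenfold finer between pH 3 and 8 at 13% coverage. That is the opposite of what an electrostatic barrier to adsorption would suggest, and it remains unexplained. You would be crediting surfactant with something these particles can do alone.

Treat pH as a control separate from grafting. After the third wash, titrate the aqueous dispersions to pH 7–8 with 0.1 M NaOH, and only then exchange them into alcohol. Start with 13% at pH 8 and 17% at pH 7, which both give sub-micrometer networks. Confirm that electrophoretic mobility in 2-propanol becomes more negative, even if modestly, and judge each condition by confocal pore sizes from core to rim.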